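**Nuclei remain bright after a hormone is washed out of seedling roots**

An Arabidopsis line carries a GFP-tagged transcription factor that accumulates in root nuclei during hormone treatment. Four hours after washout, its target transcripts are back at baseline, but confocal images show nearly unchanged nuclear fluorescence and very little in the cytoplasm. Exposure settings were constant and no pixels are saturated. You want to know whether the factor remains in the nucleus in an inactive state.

**Possible cause.** GFP resists proteases and can keep shining after the attached factor is destroyed. Dark cytoplasm alone does not establish that the fusion is intact. Free GFP usually diffuses through plant nuclear pores, but it appears to cross poorly in at least one fungus, so image a GFP-only line to check your tissue.

**Test.** Image roots before washout and at each later time, immediately freezing roots from the same batch. Extract cold with protease inhibitors. Run an anti-GFP Western blot with about 20 µg per lane, keeping everything from the fusion down to free GFP at 27 kDa. Include untagged roots, a light load of GFP-only extract, and a stable fusion to reveal breakdown during extraction.

Using unsaturated bands, divide the full-length signal by the sum of all GFP-specific bands.

**Interpretation.** If this fraction stays high, brightness is a reasonable proxy. If it falls, measure abundance from the loading-normalized full-length band, using nuclear fractions for nuclear amounts. Until then, report persistent fluorescence and leave the amount of factor undetermined.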